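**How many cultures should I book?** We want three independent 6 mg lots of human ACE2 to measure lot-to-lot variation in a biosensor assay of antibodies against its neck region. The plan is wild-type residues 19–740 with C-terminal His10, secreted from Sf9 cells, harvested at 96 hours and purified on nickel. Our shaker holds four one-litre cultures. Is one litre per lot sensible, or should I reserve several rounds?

**Best answer:** The volume depends on whether the product survives its time in the flask. You are incubating an enzyme together with something it may cut, and under those conditions the amount left intact falls steadily behind the amount supplied. Plant biologists meet this when roots chop up an applied chitin fragment within minutes, so that the real dose is below the nominal one.

Your equivalent of that fragment is the His tag. Purifiable protein will fall well short of secreted protein, and you could book weeks of extra cultures to compensate for an expression problem you don't have.

ACE2 is a zinc carboxypeptidase and probably clips off its own tag during culture. You might hope that an inhibitor would solve this, and 1 mM EDTA from infection does protect the tag. However, it yields 1 mg/L or less, meaning at least six litres per lot.

Your assay needs no catalysis, so use the pocket-blocking mutant T371W, without EDTA. At about 10 mg/L, three separate one-litre cultures should suffice in a single round. First run a small pilot, blotting for ACE2 and His, and schedule harvest for when tagged protein is most abundant.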